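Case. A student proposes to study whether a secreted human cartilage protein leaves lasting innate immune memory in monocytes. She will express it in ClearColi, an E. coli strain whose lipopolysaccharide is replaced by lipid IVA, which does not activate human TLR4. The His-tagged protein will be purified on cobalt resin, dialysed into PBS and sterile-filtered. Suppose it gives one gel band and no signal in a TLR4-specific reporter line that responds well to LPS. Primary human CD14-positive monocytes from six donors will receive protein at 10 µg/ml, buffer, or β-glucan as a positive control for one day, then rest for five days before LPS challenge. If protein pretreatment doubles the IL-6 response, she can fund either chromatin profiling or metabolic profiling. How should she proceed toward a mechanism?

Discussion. Before choosing between chromatin and metabolism, I want to know what reaches the monocytes. Lysis releases the protein among lipid IVA, lipoproteins, peptidoglycan and nucleic acids. ClearColi changes the LPS but leaves those other bacterial products in place. Cobalt resin removes most of them, although anything clinging to the protein can elute with it. Dialysis retains micelles and bound lipids, and a sterile filter lets them through.

Would her checks catch them? At 10 µg/ml protein, a contaminant at 0.1% by mass arrives at 10 ng/ml. That could be invisible on the gel, yet bacterial lipopeptides can be active at that level. The reporter asks only about TLR4, whereas I know that monocytes also carry TLR2 and NOD2, and that stimulating these can alter later responses, toward training or tolerance depending on ligand and dose.

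Ordinary LPS is an unlikely explanation given the strain and the silent reporter. Lipid IVA antagonizes human TLR4, so any that survived five days of rest should lower the challenge response, and I can drop it as a likely cause of doubling. The other bacterial ligands remain plausible. Buffer contains none of them, β-glucan shows only that the cells can be trained, and all six donors receive the same preparation.

By day six, cells trained by a contaminant could show real chromatin marks and real metabolic changes. Either profile might then give her a convincing mechanism for the wrong molecule. I do not know that her preparation is contaminated, but I am confident that neither profile would settle it.

An empty-vector purification would miss material carried by the protein itself, and blocking TLR2 would be ambiguous because the protein might really use that receptor. Changing the source is more decisive, and it also suits a normally secreted protein.

She should hold the profiling money and repeat the training assay with the same protein made in mammalian cells, checked for endotoxin, beside the bacterial batch in the same donors. If only the bacterial batch trains, she should postpone profiling. If both do, she should fund chromatin profiling of the rested cells before challenge.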